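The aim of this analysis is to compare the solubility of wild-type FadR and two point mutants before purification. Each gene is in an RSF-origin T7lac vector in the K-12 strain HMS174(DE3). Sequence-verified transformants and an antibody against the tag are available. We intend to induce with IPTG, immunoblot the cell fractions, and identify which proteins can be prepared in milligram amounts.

Standard induction will be used. When a host lacks T7 polymerase and little protein is needed, a high-copy T7lac plasmid deserves a low-dose IPTG pilot before it is written off and the gene subcloned. Here the DE3 prophage supplies that polymerase, so the question does not arise.

We will add 0.5 mM IPTG at OD600 0.6, harvest after three hours, lyse and centrifuge. Equivalent portions of total, soluble and pellet fractions will be blotted. Solubility will be calculated as soluble signal divided by total signal, and constructs with ample soluble protein will be scaled up.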